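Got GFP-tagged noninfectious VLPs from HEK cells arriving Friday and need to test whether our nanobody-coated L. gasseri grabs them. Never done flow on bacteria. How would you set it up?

I'd incubate, wash and read GFP on the bacteria, using a far-red DNA stain such as SYTO 62 to separate cells from debris. Do a bacteria-only dry run before Friday.

Wash the cells and mix about a million (roughly 10 µL at OD600 1) with VLPs in 50 to 100 µL of filtered PBS with 1% BSA. Try five threefold VLP dilutions for an hour at room temperature, rotating. Wash twice at 5,000 g for 3 minutes, which leaves free VLPs behind, then resuspend in 500 µL and stain. Run them unfixed if your facility allows, or use 2% formaldehyde for 15 minutes.

Set both scatters to log and threshold on side scatter, just above the noise from filtered buffer. Collect 20,000 stained cells at the lowest flow rate, diluting to stay under about 2,000 events per second. Lactobacilli form chains, so pipette well and keep the same scatter gate throughout.

Your key control is bacteria with an irrelevant nanobody, or none, plus VLPs. Include bacteria alone, VLPs alone and, if available, VLPs lacking the target. Look for a dose-dependent rise in median GFP over the control strain, since a few bound particles may give only a small shift.

Target-free VLPs can overstate background, probably because their HEK glycoproteins bind bacterial lectins, which BSA won't block. If they stick, run samples and controls with and without 50 mM methyl-α-D-mannopyranoside as a competitor, unless your nanobody recognizes mannose. L. gasseri may need a different sugar, so check that background falls while capture holds.

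If nothing moves, confirm the nanobody coating with an anti-tag stain, then boost the signal with a bright antibody against a VLP surface protein.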